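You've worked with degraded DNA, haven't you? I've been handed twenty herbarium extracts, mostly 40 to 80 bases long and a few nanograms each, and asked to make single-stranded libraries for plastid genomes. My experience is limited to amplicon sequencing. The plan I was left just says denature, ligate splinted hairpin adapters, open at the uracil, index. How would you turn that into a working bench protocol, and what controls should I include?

I haven't done bench work myself, but I'd base this on the published Santa Cruz Reaction, a splinted ligation method for degraded DNA. First check that your adapters cover both insert ends, carry deoxyuridine (ideally in the paired stem), and match your index primers, and that the one joining the insert's 3′ end is 5′ phosphorylated. Pilot two expendable extracts, working somewhere that has never seen your amplicons.

Fold each adapter separately by heating to 95 °C and cooling in buffered salt. Without shearing, heat 1 to 2 ng of DNA with thermostable single-strand binding protein at 95 °C for 3 minutes, then plunge into ice water. Add about 1 pmol of each adapter, T4 ligase buffer with ATP, PEG 8000 to about 18%, 10 units of T4 polynucleotide kinase and 2,000 cohesive-end units of T4 DNA ligase, making 50 µL. Mix thoroughly, because the viscosity causes many failures, and incubate at 37 °C for an hour.

Purify on a MinElute column, then add 1 to 3 units of USER for 30 minutes at 37 °C in a compatible buffer, and purify again. Keep the first column even with so little DNA, because USER may cut poorly in spent ligation mix, and unopened hairpins amplify badly. USER also cuts damaged inserts at uracils, so if you need those molecules or their damage signal, use non-hairpin splinted adapters and omit it.

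Run qPCR on 1 µL to choose a cycle number short of plateau, often 10 to 16. Amplify half the library with unique dual indexes and a uracil-tolerant polymerase, clean with 1.2 to 1.5× beads, and check a trace. Expect about 180 to 220 bp, with dimer near 140. If dimer dominates, reduce the adapter or gel purify.

Include a water library in every batch, any extraction blanks, and a phosphorylated 50 to 60 base oligo as a positive control. In the pilot, confirm hairpin opening by running that oligo's ligation product on a denaturing gel with and without USER. Spike the oligo into a spare aliquot of extract too, since poor recovery reveals plant inhibitors. Sequence the blanks alongside one to two million read pairs per sample, then use the plastid fraction to choose between deeper sequencing and capture.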